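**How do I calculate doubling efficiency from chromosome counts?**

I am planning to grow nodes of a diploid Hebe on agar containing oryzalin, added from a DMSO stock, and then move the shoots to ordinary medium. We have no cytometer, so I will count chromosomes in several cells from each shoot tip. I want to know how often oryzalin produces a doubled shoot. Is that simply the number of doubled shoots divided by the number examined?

A doubled shoot can reach your microscope by more than one route. Oryzalin may have acted on it, but cultures can also yield polyploids without an antimitotic, and the chromosome count is the same either way. Your fraction includes both.

Drug-free polyploids occur in regenerating Phalaenopsis and Gentiana, and in Escallonia rosea after shaking in liquid with solvent. For Hebe, treat them as something to check for. Agar has not been shown to eliminate them.

Before plating, randomize nodes from one stock between oryzalin agar and agar with the same amount of DMSO alone. Use several vessels each and transfer them on the same days. Aim for roughly 60 surviving controls. Examine one shoot per survivor, counting equally many cells per shoot in both groups so that mixoploids have the same chance of detection.

Then take the treated fraction minus the control fraction, with a confidence interval, handling tetraploids and mixoploids separately. Quote that difference as oryzalin's effect if it is clearly positive. If it isn't, give both fractions and make no claim that the drug worked.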